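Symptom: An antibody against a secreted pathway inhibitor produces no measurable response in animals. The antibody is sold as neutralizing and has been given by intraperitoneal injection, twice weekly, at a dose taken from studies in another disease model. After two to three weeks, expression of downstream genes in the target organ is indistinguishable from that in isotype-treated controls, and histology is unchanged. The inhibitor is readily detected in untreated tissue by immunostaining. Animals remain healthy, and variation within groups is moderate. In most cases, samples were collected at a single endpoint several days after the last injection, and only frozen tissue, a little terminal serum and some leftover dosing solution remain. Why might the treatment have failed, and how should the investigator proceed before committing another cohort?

The likeliest explanation is that too little active antibody reached the inhibitor, or that its effect had faded by collection. The experiment cannot yet rule out the target, and the remaining material can separate most causes.

1. Exposure may have been inadequate. Measure free antibody in terminal serum by ELISA on immobilized antigen. Tissue interstitial levels are often well below serum levels, and far lower in brain, so a trough near the cellular IC50 is insufficient. Low levels call for higher or more frequent dosing, unless anti-drug antibodies are responsible. These are plausible after two weeks of foreign IgG and call for a species-matched antibody or shorter study.

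2. The antibody may not neutralize. The vendor's claim may concern another species' protein. Titrate leftover dosing solution against fresh antibody in a cell assay containing ligand and the inhibitor from your species. If only fresh material works, suspect storage or the lot. If neither works, change antibodies. If the inhibitor traps ligands, also add antibody to preformed complexes of each relevant ligand, since a neutralizing antibody can release one while leaving another bound. Release may differ in tissue, but if the ligand you care about stays bound, try another clone or knockdown.

3. The readout may have missed the response. Feedback can reset transcription within days, and bulk tissue dilutes responding cells. Examine a direct target gene by in situ hybridization, or a proximal signaling marker, in the frozen tissue.

4. The inhibitor may not be limiting. Staining shows presence only, and blockade achieves little if ligand is scarce or related inhibitors compensate. Measure their expression and verify staining specificity. Combined blockade or a challenged model may be needed.

Run the serum ELISA and neutralization assay first. Then pilot a validated antibody in three or four animals per condition, comparing isotype, the original dose and a three- to tenfold higher dose at about 24 and 96 hours after one injection. Include a direct pathway agonist as a positive control, perfuse before measuring tissue antibody, and save serum plus fixed and frozen tissue. A rise in total circulating inhibitor supports binding, though not neutralization in the organ.

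Commit a full cohort once a proximal marker moves. If none does despite good exposure, test the target by knockdown or genetic deletion.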